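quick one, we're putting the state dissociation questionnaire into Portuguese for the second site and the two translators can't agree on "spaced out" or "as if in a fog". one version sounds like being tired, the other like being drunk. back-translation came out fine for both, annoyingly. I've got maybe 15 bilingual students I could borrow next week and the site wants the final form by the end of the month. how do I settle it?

Use the students for short cognitive interviews. Back-translation can recover the English words while missing the connotation, so you need to hear what readers think each version means.

First, write one sentence defining the intended experience, such as feeling detached from your surroundings while awake and sober. Ask the translators for a third option based on that. Something around "desligado do que está à minha volta" for spaced out, or "como se visse tudo através de uma névoa" for fog, would be worth trying.

Give ten students about fifteen minutes each, rotating the order of the versions and keeping the English hidden. Ask them to paraphrase each and describe when someone would feel that way. Only then ask whether a person who was merely tired or tipsy would endorse it. Choose the wording most often explained as detachment, revise if necessary, and confirm it with the remaining five. Favour students who grew up with the site's variety of Portuguese, and have the site try it on a few local non-English speakers.

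If it's still a tie, avoid the drunk one if alcohol or drugs feature in the study, and the tired one if sessions are long. Add a brief clarifying phrase, clear it with the scale's author, and keep your notes for the methods section.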